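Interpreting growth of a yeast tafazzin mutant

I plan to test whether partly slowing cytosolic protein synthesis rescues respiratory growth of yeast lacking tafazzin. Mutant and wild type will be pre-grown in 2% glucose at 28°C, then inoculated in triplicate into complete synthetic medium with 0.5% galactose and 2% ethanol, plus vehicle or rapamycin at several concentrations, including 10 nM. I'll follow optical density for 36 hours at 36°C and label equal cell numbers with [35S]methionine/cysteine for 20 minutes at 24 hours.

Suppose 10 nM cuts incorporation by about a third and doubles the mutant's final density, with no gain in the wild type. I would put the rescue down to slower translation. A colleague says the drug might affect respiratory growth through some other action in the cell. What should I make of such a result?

Rapamycin acts on TORC1, which controls much more than translation. Inhibiting it also induces autophagy, activates retrograde and stress-response genes, and alters respiratory metabolism. Any of these could help cells with defective cardiolipin remodelling at 36°C.

Your colleague's objection therefore matters. A dose that cuts incorporation by a third is probably inhibiting TORC1 enough to engage those other responses, and a dose series cannot readily separate them. The lack of benefit in wild type does not settle it either, since those cells have no mitochondrial defect to relieve. You could conclude that rapamycin improves the mutant's growth while reducing labelling, but not that one causes the other.

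Slow translation independently, using low-dose cycloheximide titrated to the same one-third reduction and, ideally, a ribosomal protein gene deletion. Comparable rescue by these routes would strongly support your explanation. If only rapamycin works, another TORC1 output is the likelier cause, and testing rescue in an autophagy-deficient background would be a sensible next step.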